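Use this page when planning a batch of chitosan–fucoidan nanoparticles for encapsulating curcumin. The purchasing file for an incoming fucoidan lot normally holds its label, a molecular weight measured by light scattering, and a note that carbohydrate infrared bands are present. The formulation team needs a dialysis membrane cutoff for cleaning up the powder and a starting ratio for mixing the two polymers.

Nothing in that file demonstrates sulfate, whose charge drives particle formation, or fucose. Powders without detectable fucoidan can produce both recorded measurements.

1. Test every lot before choosing a membrane, since dialysis cannot create missing polymer.
2. Check infrared absorption at 1210–1260 cm⁻¹ and measure sulfur by combustion, since together they support sulfation.
3. Quantify fucose per gram by acid hydrolysis and anion-exchange chromatography, since other polymers also carry sulfate.
4. Set the cutoff and ratio only when the results agree on fucose-rich, sulfated material, since both choices assume it. Replace lots lacking either component.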